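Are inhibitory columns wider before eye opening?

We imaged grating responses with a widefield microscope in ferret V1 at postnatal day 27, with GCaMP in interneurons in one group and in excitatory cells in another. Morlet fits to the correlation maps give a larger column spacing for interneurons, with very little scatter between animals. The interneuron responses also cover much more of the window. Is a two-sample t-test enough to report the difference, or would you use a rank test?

Best answer: Neither test shows that you measured columns. With widespread responses, the fit can follow the edge of your region of interest, and similar regions produce little scatter.

First replace each ferret's map with a constant, keep its mask, and run exactly the same fit. If your code subtracts the mean, substitute a smooth, nonperiodic decay with matched noise. Test real against null values, paired by animal, within each group. Compare cell types only if both differ from their nulls and show repeating patches. Otherwise, call the failing group's spacing unestablished.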